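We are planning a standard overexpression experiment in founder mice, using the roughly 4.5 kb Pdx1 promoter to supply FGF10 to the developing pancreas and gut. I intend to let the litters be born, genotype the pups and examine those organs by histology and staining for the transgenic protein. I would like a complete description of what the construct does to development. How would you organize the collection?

Move the collection to E14.5 or E18.5, and take the lungs along with pancreas, stomach and duodenum. Your construct is expressed in lung as well. It leaves the lungs enlarged and malformed in around half of founders, and you should expect deaths around birth, so surviving pups would give an incomplete picture.

Keep every lobe from every founder and process each on its own, because the abnormality can be limited to one. At E18.5, look for big lobes with unusually wide spacing between terminal branches. Five founders give you about a 97% chance of seeing at least one case, from 1 − (1 − p)^n with p at one half.

Add transgene-specific RT-PCR and in situ hybridization to your staining, since secreted protein can turn up away from its source. Cut at several levels so that you catch the strongest expression, which sits in single cells or small groups.

A transgenic lobe that looks normal and does not stain may still have been exposed earlier. Use nontransgenic littermates for all your negative comparisons.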